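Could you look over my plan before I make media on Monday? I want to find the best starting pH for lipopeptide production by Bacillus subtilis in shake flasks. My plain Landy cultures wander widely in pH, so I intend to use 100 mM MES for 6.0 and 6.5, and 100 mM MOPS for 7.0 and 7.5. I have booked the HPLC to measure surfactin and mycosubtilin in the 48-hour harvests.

Make all four media with 100 mM MOPS alone. At your concentration, MES can lower mycosubtilin roughly sixfold and depress surfactin too, and you would blame the acidity. Mixing the buffers could spread that problem. Tolerate the extra drift, greatest from 6.0, and log it.

Also extend your booking. Sample every 12 hours through at least 72, because surfactin may climb late while mycosubtilin may already be falling.

The evidence against MES comes from one strain, so if you still want it, first compare it with MOPS at 6.5.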